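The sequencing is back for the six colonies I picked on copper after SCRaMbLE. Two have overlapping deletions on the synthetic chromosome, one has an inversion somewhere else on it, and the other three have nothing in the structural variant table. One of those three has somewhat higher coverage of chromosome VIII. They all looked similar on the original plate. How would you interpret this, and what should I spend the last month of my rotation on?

My best bet is that much of the tolerance is unrelated to SCRaMbLE. Many induced cells escape recombination, so three unrearranged colonies out of six is unsurprising, even if your uninduced plate was blank. Chromosome VIII carries CUP1, so an extra copy could explain that colony, and the other two without variants may have expanded CUP1 arrays or simply have survived a permissive plate. The overlapping deletions are your best SCRaMbLE lead, provided they have different breakpoints and aren't siblings. The inversion could be a passenger.

Spend week one restreaking all six, isolating Cre-free colonies and spotting dilutions beside the parent across a copper range, including none. Use one batch of defined medium, since toxicity depends on composition and pH. Meanwhile, compare normalised CUP1 depth in every strain with the parent. In a haploid, doubled coverage along VIII indicates disomy, while a smaller rise suggests a mixed population. Check synthetic chromosome depth, split reads at loxPsym sites and point mutations too, as the table can miss things.

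If both deletion strains beat the parent without extra CUP1, use weeks two and three to delete their shared interval in the parent, and add candidate genes back to the mutants if time allows. Test three independent transformants in week four. If only the CUP1 strains hold up, relate copy number by qPCR to tolerance instead. If none beats the parent, establish a properly selective dose for your successor. Any repeat screen should also select for a Cre activity reporter, such as the ReSCuES URA3/LEU2 switch, to enrich for rearranged colonies.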